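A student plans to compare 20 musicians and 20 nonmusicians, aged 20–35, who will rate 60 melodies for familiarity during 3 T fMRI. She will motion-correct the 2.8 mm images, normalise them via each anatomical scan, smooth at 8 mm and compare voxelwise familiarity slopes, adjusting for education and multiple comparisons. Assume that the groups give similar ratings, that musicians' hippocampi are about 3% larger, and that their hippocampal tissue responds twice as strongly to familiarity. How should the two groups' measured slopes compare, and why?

A voxel's familiarity slope measures how much its BOLD signal changes per unit of rated familiarity. Because the groups give similar ratings, the predictor has a similar range in both, and the slopes can be compared on the same scale.

With 2.8 mm voxels and 8 mm smoothing, each hippocampal measurement blends responsive grey matter with neighbouring white matter, cerebrospinal fluid and other tissue. This raises the question of whether musicians could show steeper slopes simply because their larger hippocampi contribute more tissue to the blend. The size of that effect is limited by the size of the anatomical difference. A 3% increase in volume is about 1% in each linear dimension, or roughly 0.1 to 0.2 mm across the width of the hippocampus. Normalising through each anatomical scan absorbs some of this, but even if all of it carried through, the signal would rise by only about 3%. Equally responsive tissue would then give a ratio near 1.03, while tissue responding twice as strongly would give about 2.06. That increment is far smaller than the sampling error with 20 people per group, and it could not imitate a doubling.

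Smoothing will also dilute the hippocampal response, but by nearly the same factor in both groups, so it lowers the absolute slopes while largely preserving their ratio. Adjusting for education should leave a difference due to musicianship in place. Whether particular voxels survive correction for multiple comparisons depends on the variability between people, but the threshold does not alter the underlying slopes.

The musicians' measured hippocampal slopes should therefore be roughly twice those of the nonmusicians, because their tissue responds more strongly to familiarity, with a negligible contribution from its greater volume.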